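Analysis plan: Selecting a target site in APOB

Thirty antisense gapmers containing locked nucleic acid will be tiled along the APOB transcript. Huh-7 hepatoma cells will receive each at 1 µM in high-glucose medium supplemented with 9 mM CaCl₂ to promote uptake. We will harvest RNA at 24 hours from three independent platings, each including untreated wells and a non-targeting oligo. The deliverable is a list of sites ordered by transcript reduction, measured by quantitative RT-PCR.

The cultures will remain in the specified glucose medium. The sugar becomes a concern when the endpoint is toxicity. In Huh-7 cells loaded with the aid of calcium, one such gapmer, hepatotoxic to mice in its liver-targeted form, produces markedly less death in glucose than when galactose replaces it. Our endpoint is knockdown after one day, and calcium-enriched glucose medium is suitable for ranking that activity in this line.

For each well, we will subtract the mean threshold cycle (Ct) of two stable reference genes from the APOB Ct to obtain ΔCt. Subtracting the mean ΔCt of untreated wells on that plate gives ΔΔCt. Percent knockdown is 100 × (1 − 2^(−ΔΔCt)). The non-targeting oligo will be processed identically to show any general effect of oligo treatment.

Technical replicates will be averaged first, so that the plating is the unit of replication. We will tabulate the mean and standard deviation for every site and deliver the list in descending order of mean knockdown.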